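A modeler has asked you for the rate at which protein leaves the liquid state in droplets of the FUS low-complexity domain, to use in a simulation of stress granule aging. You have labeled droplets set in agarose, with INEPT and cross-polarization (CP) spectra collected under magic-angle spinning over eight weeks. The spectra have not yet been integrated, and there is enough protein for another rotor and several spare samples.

Most people would first fit INEPT area to a decaying exponential and hand over the rate constant. Following the signal to its source shows why that can fail.

Start with N mobile molecules. During the total proton transfer delay tH, a fraction exp(−tH/T2H) of their magnetization survives transverse relaxation. During the total carbon delay tC, a fraction exp(−tC/T2C) of the remainder survives. The area is therefore approximately

A ∝ N × f, where f = exp(−tH/T2H − tC/T2C).

Faster tumbling lengthens both relaxation times, raising f and narrowing the lines. This is probably why aging droplets can show a slight dip followed by weeks of rising INEPT, even after CP plateaus. Because f can outweigh a falling N, the modeler needs

N(t)/N(ref) = [A(t)/f(t)] / [A(ref)/f(ref)],

where ref is your earliest session. Obtain it with the second rotor.

1. Acquire both spectra straight after packing and repeatedly for two days. Solid can form within hours, so the reference cannot be assumed fully liquid.
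2. Fit the two early slopes independently. Solid may come from protein of intermediate mobility that escapes both experiments.
3. Continue beyond the CP plateau, allowing about 10% uncertainty between sessions.
4. Measure area, linewidths, T2H and T2C each time, and calculate the ratio above. Newly resolved J multiplets also suggest faster motion.
5. Run gels on supernatants of the aged spares, and confirm that droplets remain. Fragments or a strengthening intact band would point to proteolysis or dissolution.
6. Fit the corrected population without forcing a decay. Label any rate as specific to droplets in agarose, since a bulk phase may solidify more slowly and show a weaker dip and rise.

Evidence for the rise is limited, and laboratories differ. It may be absent if droplets harden throughout or RNA suppresses aging, so let your measured f decide whether the correction matters.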